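Dear colleague,

It is easy to decide that neutrophils have no part in dissolving an oxidation-sensitive implant, since removing nearly all of them from a mouse hardly slows the process. Yet disabling oxidant production in these and related cells essentially halts it. Possibly a trickle of fresh recruits is enough.

It is just as easy to call nonfluorescent fibroblasts inactive in a newly injured heart carrying an activation reporter. Many already contain the activation protein, with the fluorescence probably trailing behind. In both cases, new cells keep joining the population, and the tool covers less of it than we imagine. That brings me to your proposal.

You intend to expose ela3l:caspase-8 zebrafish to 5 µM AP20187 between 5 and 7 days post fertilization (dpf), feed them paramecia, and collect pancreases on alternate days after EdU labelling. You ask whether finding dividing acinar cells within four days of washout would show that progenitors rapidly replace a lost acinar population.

It would not, because your target is also gaining members as you treat it. Its immature cells probably resemble those fibroblasts, with the transgene yet to come on, and so outlast the drug. Expect about 6% of the tissue to remain. As with the neutrophils, an impressive depletion would tempt you to credit other cells with what the remainder may be doing. Your remainder can even multiply, so it could supply all the early EdU labelling.

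Please let the decline in developmental proliferation set your start, because strong ela3l expression arrives while the tissue is still growing fast. Give the same dose at 7–9 dpf. Loss is then virtually complete, and recovery stalls for about four days before accelerating at days 6–8. Check that EdU-positive acinar cells are nearly absent through day 4. Add a ptf1a reporter to see the handful of ela3l-negative cells spared in the pancreatic head, and call them the likely source until you have traced their lineage.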